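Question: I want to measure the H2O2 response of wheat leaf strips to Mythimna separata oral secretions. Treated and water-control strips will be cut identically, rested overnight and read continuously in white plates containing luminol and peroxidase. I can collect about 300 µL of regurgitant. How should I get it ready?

Best answer: Most people would worry about peroxide from cutting, but your rested, identically cut controls cover that. I'd look at the fact that a whole biological fluid will share a well with the detection chemistry. Its incidental ingredients may damp the reaction, turning modest positives into negatives. Inhibitors extracted from cat faeces hide parasite DNA from PCR in this way.

Here only treated wells would be dimmed, so you would underestimate the response. Crude M. loreyi secretions suppress luminol even at 1:500 and can erase the apparent burst of rice strips. Your insect and format need their own test.

Spin the regurgitant and dialyze part, unheated, at 3.5 kDa, since simple dilution sacrifices elicitor too. In tissue-free wells, compare the light gained from 2 µM H2O2 in water and in each preparation at working strength. If dialysis restores lost signal, use the retained fraction at about 1:100, confirm that wheat responds, and record for five hours.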